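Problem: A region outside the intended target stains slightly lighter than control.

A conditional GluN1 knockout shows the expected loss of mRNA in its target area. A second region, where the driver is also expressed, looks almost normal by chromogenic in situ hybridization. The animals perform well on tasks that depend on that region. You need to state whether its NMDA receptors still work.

Likely cause: Deletion may be mosaic. The color reaction is nonlinear, expressing cells probably conceal negative neighbors, and the remaining neurons may sustain behavior. Around half the cells can lack NMDA currents under these conditions. Evidence for that size is thin, so determine the fraction in your own line.

Solution: Score each neuron separately. This matters most, because pooled currents cannot tell mosaic loss from a uniform decrease.

1. Map the areas at risk with a Cre reporter. Do not count labeled cells as knockouts, since a reporter needs one recombination event and a knockout needs two.
2. Prepare slices from several mutants and floxed controls at the age of behavioral testing. Cover every relevant subfield and layer, as they can differ sharply.
3. Use magnesium-free solution containing 15 µM glycine and GABA receptor blockers. Voltage-clamp near −77 mV and record spontaneous excitatory currents.
4. Block AMPA receptors with 20 µM NBQX. Call the cell positive if slow events remain and then disappear in 50 µM D-AP5. Call it negative if it had only fast events and NBQX removed them.
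5. Confirm that essentially all control cells are positive and that each negative cell had clear events before blockade. Compare the twenty largest events over two minutes, which should rise and decay faster in negative cells.
6. Divide negative cells by cells tested. Give the animal count and an exact binomial interval, accounting for clustering when animals supply several cells. The result applies to synaptic receptors.
7. For a 95% margin of d, aim for about 3.84p(1−p)/d² independent cells, where p is the expected fraction. With p = 0.5 and d = 0.15, that is 43.

If you cannot record: State that the slight reduction is consistent with partial, mosaic deletion, that a substantial fraction of neurons may lack functional receptors, and that this was not tested directly. Describe the behavior separately as preserved task performance.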